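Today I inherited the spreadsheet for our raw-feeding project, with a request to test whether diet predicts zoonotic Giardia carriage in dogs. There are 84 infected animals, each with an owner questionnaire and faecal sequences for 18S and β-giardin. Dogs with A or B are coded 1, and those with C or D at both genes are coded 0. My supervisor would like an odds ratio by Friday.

Genotyping PCRs can amplify one Giardia assemblage from a mixture and leave no trace of another. These two often share a weakness for B, so my zeros may include carriers, and the odds ratio would inherit that error. I'll recode them as undetermined and request GDH or assemblage-specific PCRs for every dog, regardless of diet. Any dependable A or B earns a 1. A 0 requires successful testing that can expose both in mixed DNA. Then I'll fit the model, stating how many dogs remain unresolved in each diet group.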